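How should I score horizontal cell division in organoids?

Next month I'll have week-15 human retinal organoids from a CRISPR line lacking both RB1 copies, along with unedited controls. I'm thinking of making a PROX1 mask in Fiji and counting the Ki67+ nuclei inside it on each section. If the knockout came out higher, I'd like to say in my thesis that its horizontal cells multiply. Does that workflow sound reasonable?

Your mask will include proliferating cone precursors, because they express PROX1 in RB1-null organoids. Expect your count to rise even though single-cell sequencing would show a smaller horizontal fraction.

Add a cone marker alongside PROX1, Ki67 and DAPI on every section you score, since serial sections can't identify individual cells. RXRγ is worth trying, though it isn't a validated correction, so verify that it stains the tumor-like cells and skips control horizontal cells. Then sort each PROX1+ nucleus in your z-stacks, reporting cone-negative ones as candidate horizontal cells and cone-positive ones as their own group.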